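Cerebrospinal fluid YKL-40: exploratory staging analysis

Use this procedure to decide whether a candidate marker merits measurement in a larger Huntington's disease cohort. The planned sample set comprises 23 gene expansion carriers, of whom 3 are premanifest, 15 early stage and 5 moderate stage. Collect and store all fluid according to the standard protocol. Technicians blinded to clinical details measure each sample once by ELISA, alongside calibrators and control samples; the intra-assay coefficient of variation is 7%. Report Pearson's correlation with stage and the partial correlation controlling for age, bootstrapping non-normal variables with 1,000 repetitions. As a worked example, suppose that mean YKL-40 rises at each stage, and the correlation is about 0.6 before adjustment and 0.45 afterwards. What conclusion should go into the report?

Let's first ask whether the assay suits the fluid. YKL-40 ELISAs were largely developed for serum and plasma, and they rely on a stable, soluble protein at a measurable concentration in a tolerable matrix. Spinal fluid contains far less total protein, but YKL-40 is abundant there, and dilution in assay buffer reduces the matrix difference. A common recovery error would leave the correlation unchanged, while 7% imprecision would slightly weaken it.

Next we ask whether a few people could create the trend. Pearson's correlation works best with a continuous, well-spread variable, and we have three stages with 15 people in the middle. The three premanifest carriers supply roughly 45% of the variation in stage, so they have real leverage. However, the mean also rises from early to moderate disease, so they cannot be the sole source of the ordering. An outlier explanation would require unusual values conveniently placed at the ends, and nothing given suggests that. A scatterplot and the bootstrap interval will show how fragile the size of the effect is.

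Age is the other candidate, because YKL-40 rises with age and later-stage carriers tend to be older. Adjustment takes us from 0.6 to 0.45, so age explains some of the association but leaves a moderate part. With 23 people, that gives a rough 95% interval of 0.03 to 0.73 and a p value near 0.04. This is imprecise, but our decision is only whether to study the marker further.

We would report that cerebrospinal fluid YKL-40 rises with disease stage in this exploratory sample, that a moderate association remains after age adjustment, and that it merits measurement in a larger cohort. That cohort should include more premanifest and moderate-stage carriers, plus age-matched controls, to establish the effect size and any value for staging individuals.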